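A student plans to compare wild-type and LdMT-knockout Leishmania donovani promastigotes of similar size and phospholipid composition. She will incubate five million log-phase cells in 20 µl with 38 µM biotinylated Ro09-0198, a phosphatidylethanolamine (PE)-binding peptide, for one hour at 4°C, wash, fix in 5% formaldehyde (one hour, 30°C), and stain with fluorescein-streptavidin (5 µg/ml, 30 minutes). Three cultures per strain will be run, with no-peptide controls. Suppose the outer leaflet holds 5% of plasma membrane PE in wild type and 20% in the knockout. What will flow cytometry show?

The peptide reports the amount of PE on each cell's surface, so a strain could look brighter simply by having more membrane or more PE. To mimic or cancel a shift from 5% to 20% exposure, though, plasma membrane PE per cell would have to differ about fourfold. These strains have similar size and phospholipid composition, so the amount exposed will track the fraction exposed.

There is also enough probe. The incubation supplies about 0.76 nmol, or 90 million molecules per cell, against a rough estimate of ten million exposed PE molecules in the knockout. Binding at 4°C limits endocytosis and lipid movement, and free peptide is washed away before fixation.

Flow cytometry should therefore show the knockout population clearly shifted to higher fluorescein fluorescence in all three cultures, with wild type weakly labelled and the no-peptide controls lowest. After background subtraction, the knockout should be roughly four times as bright, to the extent that staining is proportional to exposed PE, reflecting its reduced PE asymmetry.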